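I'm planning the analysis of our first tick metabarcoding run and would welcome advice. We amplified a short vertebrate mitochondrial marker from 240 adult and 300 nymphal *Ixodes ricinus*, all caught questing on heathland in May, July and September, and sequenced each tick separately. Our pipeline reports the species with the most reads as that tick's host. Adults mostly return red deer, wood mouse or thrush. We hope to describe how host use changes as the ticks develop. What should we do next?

An adult tick can hold DNA from both its earlier meals, because remnants inside midgut cells can last through two molts. The larval host may be detected about as often as the nymphal host, and may be the only one recovered. Sequencing cannot date that DNA, so treating the top hit as the nymphal host would blur the very change you want to describe.

Start by switching off the top-hit rule and recording all hosts that pass your quality filters. Mark adult results "larval or nymphal meal, stage unresolved," regardless of read counts or which host seems likelier. Two species can be two true meals, provided blanks are clean and you exclude misassigned reads. Three in an adult, or two in a nymph, call for a look at contamination or interrupted feeding.

Next, amplify every extract three times, since rare template is easily missed. Take larval hosts from the questing nymphs. For nymphal hosts, get separate evidence, such as nymphs removed from deer, mice and birds.

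Then tabulate shares of detected meals within each stage. Count a species once per tick and divide its count by all host detections. Don't give birds a correction for their DNA-rich blood, which does not ensure better detection. Plot shares and detection rates by month, remembering that host signals can fade unequally after molting and mimic a change in feeding.

Before claiming a developmental shift, calculate each host's nymphal share as (A − fL)/(1 − f). Here A is its adult share, L its questing-nymph share, and f the fraction of adult detections left from larval meals. You are assuming similar cohorts and detectability. Sweep f broadly, reject values that produce negative shares, and report only what survives the whole sweep.

Finally, carryover rests on little data and other labs' findings vary, so don't borrow a value of f. See whether it occurs with your protocol by sequencing adults fed on two different known species as larvae and nymphs.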